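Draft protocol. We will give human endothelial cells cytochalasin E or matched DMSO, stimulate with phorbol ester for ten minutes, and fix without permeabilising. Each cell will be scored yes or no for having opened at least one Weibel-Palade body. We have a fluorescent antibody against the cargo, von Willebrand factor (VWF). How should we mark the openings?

Comments. Staining of unreleased stores is no concern, because intact membranes exclude antibody.

The usual method, antibody in the stimulation medium, puts a probe on working structures, where it can change what they do. With cytochalasin, it makes many more granules fuse into already-fused ones, probably because trapped cargo stalls membrane retrieval. The drug alone merely leaves them open longer.

That may well happen here, but it requires a granule to have opened already. Any affected cell is therefore already a yes, and the extra fusions cannot change its score. Use the usual method.

1. Add antibody with the phorbol ester in both groups.
2. Wash and fix at ten minutes.
3. Report the fraction of cells with any exit site.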